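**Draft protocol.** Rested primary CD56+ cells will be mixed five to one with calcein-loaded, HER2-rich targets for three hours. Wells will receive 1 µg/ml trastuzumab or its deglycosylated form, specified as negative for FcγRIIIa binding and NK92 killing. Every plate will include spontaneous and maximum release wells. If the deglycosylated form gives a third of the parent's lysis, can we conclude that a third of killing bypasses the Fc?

**Comments.** Dye leakage is the obvious objection, but the spontaneous release wells correct for it. The weak point is equating "suppressed" with "absent", since a trickle of activity can have large effects. A yeast resistance cassette built to cut itself out on command has a leaky switch, which is probably why correct clones struggle in selective broth.

Here any trickle from the Fc meets highly sensitive effectors, and would be misread as a separate killing route. Deglycosylation moves trastuzumab's curve about 200-fold rightward with primary cells, leaving around 40% of parental lysis at your dose, so the conclusion wouldn't follow. Please revise as follows.

1. Use effectors plus targets without antibody as the baseline.
2. Check purity, since about 0.5% glycosylated antibody could produce that shift.
3. Test Fc independence with F(ab')2 fragments or CD16 blockade.
4. Titrate both forms from 0.0001 to 1,000 ng/ml within donors, treating the deglycosylated one as weakened wherever it exceeds baseline.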